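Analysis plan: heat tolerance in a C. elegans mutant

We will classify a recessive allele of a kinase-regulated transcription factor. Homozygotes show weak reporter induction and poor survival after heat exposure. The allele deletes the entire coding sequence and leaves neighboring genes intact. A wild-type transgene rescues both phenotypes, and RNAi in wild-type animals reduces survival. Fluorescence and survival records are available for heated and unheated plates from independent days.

Weak induction and poor survival can result from a factor's absence or from an altered protein that keeps repressing its targets. The second possibility calls for knockdown in the mutant, but it requires a mutant protein. Our allele removes the whole coding sequence, so we will classify it as a null without that test. We will compare wild-type, mutant and rescued animals under both conditions, analyzing fluorescence and survival separately, with plates as replicates and day as a block. Rescuable loss of induction will be reported as a positive role in the heat response.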